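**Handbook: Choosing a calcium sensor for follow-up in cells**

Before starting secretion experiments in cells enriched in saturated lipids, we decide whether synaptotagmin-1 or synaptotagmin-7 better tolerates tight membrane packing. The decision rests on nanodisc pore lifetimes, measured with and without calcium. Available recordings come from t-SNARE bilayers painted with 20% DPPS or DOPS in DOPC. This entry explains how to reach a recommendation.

A quick ranking could wrongly credit synaptotagmin-1 with tolerating tight packing. DPPS is too insoluble in decane for painting, so the supposedly saturated PS membranes may contain little of it.

1. Keep DPPS in the design, because replacing it with DOPS removes the challenge the sensors must face.
2. Make both mixtures at 30 mM in pure water and process them alike, so preparation cannot explain a difference.
3. Add 1 µL of t-SNARE liposomes per 5 µL of suspension to supply protein from the outset.
4. Dry that droplet over the horizontal cup's aperture for 60 minutes under vacuum, leaving lipid where it is needed.
5. Mount promptly, add buffer inside and press on the top, since dried lipid obstructs the opening.
6. Fill the cis side and reseal with a brush bearing only decane, which assists bilayer formation. Rinse away loose material and verify thinning before adding nanodiscs.
7. Test with 0.5 mM free calcium, because sealing cannot establish composition. Expect synaptotagmin-1 to respond only in DOPS, and synaptotagmin-7 to remain responsive in DPPS. This check is indirect and rests on limited evidence, so repeat it on independent membranes before choosing.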